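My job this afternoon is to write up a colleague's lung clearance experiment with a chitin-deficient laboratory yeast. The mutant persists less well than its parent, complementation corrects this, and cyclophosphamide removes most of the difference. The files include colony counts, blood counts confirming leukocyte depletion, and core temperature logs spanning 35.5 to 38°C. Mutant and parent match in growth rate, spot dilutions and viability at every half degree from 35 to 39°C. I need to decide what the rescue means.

I would worry about drug-induced cooling if the mutant had only been tested at 37°C, since it might fail at the mouse's nightly peak near 38°C and recover in cooler animals. But this strain keeps pace with its parent at every temperature these mice reached, so cooling offers it no special advantage.

I will go ahead normally, subtracting mean log10 mutant burden from mean log10 parent burden within each treatment and testing the interaction. I can report a smaller deficit under cyclophosphamide as support for immune control, with the usual acknowledgement that the drug acts broadly.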